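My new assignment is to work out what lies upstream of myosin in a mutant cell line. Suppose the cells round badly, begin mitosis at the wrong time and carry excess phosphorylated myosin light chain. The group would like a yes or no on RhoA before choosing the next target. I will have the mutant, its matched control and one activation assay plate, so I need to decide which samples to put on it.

The sample I cannot leave out is a G2 fraction. Filling the plate with routine lysates could give the group a false no. In cultured Rac1-null mouse kidney collecting duct cells, phospho-myosin is high without synchronization, yet RhoA activity looks normal in asynchronous and G1/S cultures. The excess appears after an RO-3306 arrest in G2. I can't assume that of our mutant, but the resemblance tells me where to begin.

First, I will seed both genotypes for three conditions, making six groups per independent repeat, with extra wells for staging. The asynchronous pair will simply keep growing.

Second, the G1/S pair will get 2 mM thymidine for 18 hours, fresh medium for 9 hours, and thymidine for another 18. That takes 45 hours.

Third, at hour 25, the G2 pair will get 2 µM RO-3306, so its 20-hour block ends with the others. Nocodazole won't serve, because it stops cells in mitosis.

Fourth, I will lyse on ice straight from the block. Released Rac1-null duct cells reach mitosis in about 15 minutes while controls take up to an hour, so any pause could leave me comparing different phases.

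Fifth, I will check the extra wells. DNA content and cyclin B1 must show equal G2 enrichment, and the mutant must have no more phospho-histone H3 than the control.

Last, I will load equal protein and compare mutant against control separately for each condition.

If only the G2 pair differs, I will describe raised RhoA activity under RO-3306. The arrest itself might produce such a gap, so a claim about freely cycling cells would need a drug-free measurement, such as a biosensor with a cell cycle marker. I will lay out the plate for all six groups and give my answer once the G2 wells are read.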